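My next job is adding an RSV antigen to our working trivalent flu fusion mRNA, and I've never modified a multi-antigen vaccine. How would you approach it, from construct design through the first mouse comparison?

I'd put RSV on its own mRNA, preserving your working flu fusion.

1. Use membrane-anchored, prefusion-stabilized F, such as DS-Cav1, with your existing UTRs and nucleoside chemistry. If one transcript is mandatory, screen F at both ends with a 2A separator and its own signal peptide. For a direct fusion, try F at the C-terminus and keep B HA first, since an antigen fused ahead of B can lower its titers.
2. Transfect 293T cells with each RNA and both together. At 24 hours, stain for each flu antigen and prefusion F (D25).
3. Formulate separately and mix, so ratios are easy to adjust.
4. Give groups of eight BALB/c mice flu alone, RSV alone, both or buffer, intramuscularly on days 0 and 21. Keep component doses constant, using your established flu dose and 1 µg RSV.
5. Compare day 35 HAI for every strain and RSV neutralization. If mixing lowers flu titers more than twofold, reduce the RSV dose.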